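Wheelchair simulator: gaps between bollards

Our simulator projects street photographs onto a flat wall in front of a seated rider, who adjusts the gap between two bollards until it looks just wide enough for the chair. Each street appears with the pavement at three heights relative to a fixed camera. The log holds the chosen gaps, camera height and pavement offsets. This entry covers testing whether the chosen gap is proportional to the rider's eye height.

These data arise as riders size up a gap from where their eyes seem to be in the picture. That level may lie far from the vanishing point and climb with the pavement, so camera height minus offset can misstate the eye height they experience.

1. Afterwards, redisplay every scene in random order with a fixed gap and unchanged seating, because each scene needs its own measurement.
2. Have each rider set a horizontal line to perceived eye level eight times per scene, alternating top and bottom starts to balance starting bias. Add a blank screen to detect unrelated biases.
3. Measure h from that scene's bollard bases up to the mean setting. Convert it to scene units with H = hD/d, where D is simulated bollard distance and d is wall distance.
4. Divide each gap by its H and by geometric eye height. Compare across pavements within riders, with confidence intervals, since proportionality predicts a constant ratio.
5. Report both ratios, because scaling to H remains a hypothesis.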